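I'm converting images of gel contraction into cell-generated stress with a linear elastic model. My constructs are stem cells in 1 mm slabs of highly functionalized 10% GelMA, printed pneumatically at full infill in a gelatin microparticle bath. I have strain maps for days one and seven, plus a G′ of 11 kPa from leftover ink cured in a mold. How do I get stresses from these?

You need the modulus of the printed slabs. At a given strain, calculated stress is proportional to modulus, so entering 11 kPa could inflate your answer more than tenfold. Bath particles probably lodge in the ink and melt out, making even a full-infill slab porous. A routine allowance for dilution and porosity gives only about threefold softening, which falls far short.

For a first pass, divide by 15–20 and enter a shear modulus near 0.6 kPa. Label the resulting stresses as order-of-magnitude estimates. Evidence for this factor covers very few conditions, and your slabs may be softer.

Then punch 8 mm discs from about three independent print batches after bath removal. Measure them alongside same-ink castings between sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s. Use the printed values and their spread in your model, since castings understate the variability.

Repeat this on day seven, because vigorously growing cells can soften constructs within a week. Bulk G′ may also differ from local stiffness, so be cautious about stresses around individual cells.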